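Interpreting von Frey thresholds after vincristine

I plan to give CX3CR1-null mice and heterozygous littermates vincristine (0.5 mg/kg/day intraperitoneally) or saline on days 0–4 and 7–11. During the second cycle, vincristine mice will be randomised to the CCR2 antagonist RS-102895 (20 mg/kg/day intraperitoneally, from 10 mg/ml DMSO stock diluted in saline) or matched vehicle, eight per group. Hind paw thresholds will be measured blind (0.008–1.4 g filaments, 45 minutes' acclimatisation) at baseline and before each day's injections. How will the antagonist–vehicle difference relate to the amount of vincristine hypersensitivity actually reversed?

Von Frey testing relies on an alert animal that can withdraw normally, with a threshold inside the filament range. Your filaments suit mice, so the main question is whether RS-102895 could raise thresholds by dulling touch or movement, which you have no saline-plus-antagonist group to measure. To mimic relief, that impairment would have to be substantial about a day after dosing, since you test before each injection. This is unlikely for a short-lived compound, and CCR2 contributes much more to injury-driven sensitisation than to normal touch.

The DMSO dose is appreciable at 2 ml/kg, but the matched vehicle group receives the same amount, and any acute sedation should also have passed by testing.

The antagonist–vehicle difference should therefore be a fair measure of the hypersensitivity actually reversed at that time. Within each genotype, compare it with the gap between saline controls and vincristine–vehicle mice to estimate the fraction reversed, preferably using log thresholds. The day 7 reading precedes the first antagonist dose, so day 8 is the first informative one. You will be measuring relief that persists between doses, which may be smaller than the peak effect shortly after injection.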